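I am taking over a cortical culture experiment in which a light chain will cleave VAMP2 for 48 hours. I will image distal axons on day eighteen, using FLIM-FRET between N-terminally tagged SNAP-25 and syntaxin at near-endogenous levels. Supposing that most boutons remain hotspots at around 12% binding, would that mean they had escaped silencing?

I would be judging a finished machine by a partly assembled one. Early structure can look right although a later requirement fails, as when polymer microchannels copy their mould faithfully but flatten on sealing. Pairing is my early structure and fusion the later requirement, so I risk discarding properly silenced cultures as active.

Hotspots are actually the expected result. Losing one SNARE nearly eliminates post-fusion cis complexes and shaft FRET, but the other two stay associated in boutons, probably as binary complexes promoted by the active zone. About 12% fits the untreated bouton-minus-shaft difference, which I will measure in sister cultures. To judge silencing, I will stain for VAMP2 loss and check that the shafts have fallen to near background.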